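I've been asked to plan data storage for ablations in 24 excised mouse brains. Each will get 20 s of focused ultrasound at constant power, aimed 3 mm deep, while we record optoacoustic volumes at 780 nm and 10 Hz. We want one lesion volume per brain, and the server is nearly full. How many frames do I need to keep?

Keeping only a baseline and a final frame would assume that more damage always means more signal. But the treatment alters the material through which I'm measuring. When a reading is a product of several factors, and one climbs while another drops, the same final value can come from very different histories.

Here heat raises the Grüneisen parameter, the efficiency of turning absorbed light into sound. Coagulation increases scattering, which probably keeps light out of the core. In brain at this wavelength, the focal signal can peak several seconds in and then fall with the ultrasound still on. By switch-off, the surroundings may have gained more. I could end up outlining warm tissue and omitting the core, having deleted the frames that would tell me so.

So I'll keep 10 s of baseline and the whole sonication, 300 frames per brain, and detect lesions as interrupted heating. I'll average fractional change in ellipsoidal shells 0.25–0.5 mm thick around the focus, and fit A(1 − exp(−t/τ)) to sonication frames only. A shell counts if it rises above noise, breaks off, and gives R² below 0.95. Other labs' results are mixed, so I'll check the downturn and that cutoff against histology in the first brains.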